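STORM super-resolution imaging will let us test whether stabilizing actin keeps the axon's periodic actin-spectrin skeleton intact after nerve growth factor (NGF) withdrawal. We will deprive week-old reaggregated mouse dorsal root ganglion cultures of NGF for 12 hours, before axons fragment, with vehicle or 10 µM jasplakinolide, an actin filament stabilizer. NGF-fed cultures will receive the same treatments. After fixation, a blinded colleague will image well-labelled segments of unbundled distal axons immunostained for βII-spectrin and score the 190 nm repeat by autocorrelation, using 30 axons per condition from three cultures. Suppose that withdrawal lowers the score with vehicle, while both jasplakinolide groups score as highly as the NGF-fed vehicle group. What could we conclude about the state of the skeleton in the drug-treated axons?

A high score in both jasplakinolide groups would show that βII-spectrin still repeats every 190 nm in the segments imaged. Whether that amounts to an intact skeleton depends on what else could score as highly.

The drug might sharpen the pattern by itself, offsetting damage from withdrawal. But then the NGF-fed drug group should exceed the fed vehicle group, and it does not. Unless the score has a ceiling, that explanation is weak. Neighbouring axons or observer expectations could also distort the result, but unbundled axons and blinding deal with those well.

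The score itself worries me more. Autocorrelation is normally computed after subtracting the mean and dividing by the variance, so halving the signal in every ring leaves it unchanged until counting noise intrudes. An axon could lose much of its spectrin and still score well, provided the remainder stayed in register. Stabilized actin could plausibly hold such a remnant in place while spectrin is cleaved or removed. The drop with vehicle shows that the method detects disorder, but not that it detects orderly thinning.

Choosing well-labelled segments compounds this. If withdrawal strips some stretches and spares others, the colleague will pass over the dim ones and image the survivors. Blinding cannot prevent that, because the selection rule depends on the very protein that may be disappearing. Thirty axons per condition would then give a precise description of the best-preserved stretches.

I would conclude that jasplakinolide preserves the periodic arrangement of the remaining spectrin in well-labelled segments, while the skeleton could still be substantially depleted. I am confident of that limit, though I cannot tell whether depletion actually occurs. Before calling the skeleton intact, I would measure βII-spectrin intensity per unit length in all four groups, using identical staining and conventional fluorescence settings, in axons chosen through an independent marker such as tubulin.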